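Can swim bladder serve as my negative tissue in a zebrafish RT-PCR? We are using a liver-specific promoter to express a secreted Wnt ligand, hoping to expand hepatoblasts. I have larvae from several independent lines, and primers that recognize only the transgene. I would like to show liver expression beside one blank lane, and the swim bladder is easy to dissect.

Use nontransgenic siblings for that lane, and test swim bladder, pancreas and intestine as possible expression sites. All share liver's endodermal origin. A progenitor-maintaining signal may preserve cells in which a promoter is normally active only faintly and briefly. That is apparently why Pdx1-driven FGF10 deforms the lung in about half of mouse founders, sometimes in a single lobe, making it necessary to sample every lobe. Whether your construct behaves similarly is unknown. Check the early buds for the promoter's endogenous transcript, then assay every subdivision of those organs separately in each line.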